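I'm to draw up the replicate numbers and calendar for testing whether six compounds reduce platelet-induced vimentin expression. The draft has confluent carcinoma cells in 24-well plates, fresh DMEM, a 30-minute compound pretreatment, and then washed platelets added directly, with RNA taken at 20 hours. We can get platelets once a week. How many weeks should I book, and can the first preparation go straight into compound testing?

Replicate numbers depend on the size of the uninhibited response, and ours depends on a trigger-sensitive input staying ready until it reaches the cells. An input that goes off beforehand can shrink the signal. More repeats would then merely give me a precise estimate of a diminished effect.

The roughly 1.8 mM calcium in DMEM may do this to our assay, probably by letting platelets activate while still in suspension. With little induction to inhibit, I could book extra weeks and still miss partial inhibitors, or decide that the cells are unsuitable.

So week one goes to finding out whether calcium is blunting the response. I'll cross six EGTA concentrations (0, 1, 1.5, 2, 2.5 and 3.5 mM) with buffer, platelets at 2 × 10⁷/mL and TGF-β at 20 ng/mL, making 36 wells in duplicate. EGTA must go in just before the platelets. Around 2 mM can improve vimentin induction, but going past 3 mM can nearly wipe it out, and the evidence is too thin to skip the pilot. I'll pick the strongest platelet response with unchanged attachment, baseline and TGF-β response, repeat it with independent preparations, and calculate the remaining weeks from that effect and its variability.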